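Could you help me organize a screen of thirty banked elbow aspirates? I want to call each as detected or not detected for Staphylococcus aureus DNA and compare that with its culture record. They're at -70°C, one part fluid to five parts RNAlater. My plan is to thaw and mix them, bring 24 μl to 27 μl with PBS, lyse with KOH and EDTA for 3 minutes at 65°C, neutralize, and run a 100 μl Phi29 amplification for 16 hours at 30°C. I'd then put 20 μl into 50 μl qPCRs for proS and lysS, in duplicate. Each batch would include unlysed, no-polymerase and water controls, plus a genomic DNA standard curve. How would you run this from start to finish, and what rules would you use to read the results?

RNAlater is essentially several-molar ammonium sulfate. Your aliquot contains 20 µl of it, leaving roughly 0.7 M in the amplification and 0.3 M in the qPCR. That would block both polymerases, and the ammonium would buffer away the KOH, so even infected samples would read negative.

Remove it first. Dilute each aliquot, digest with lysostaphin and proteinase K after desalting by ultrafiltration, and column-purify the DNA. Confirm recovery using spiked negative aspirate in RNAlater, then run your amplification and qPCR blind to culture, adding extraction blanks and an internal control.

Call detected when both genes amplify in duplicate with clean blanks, and not detected when neither does and the internal control passes. Repeat anything else before comparing with culture.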